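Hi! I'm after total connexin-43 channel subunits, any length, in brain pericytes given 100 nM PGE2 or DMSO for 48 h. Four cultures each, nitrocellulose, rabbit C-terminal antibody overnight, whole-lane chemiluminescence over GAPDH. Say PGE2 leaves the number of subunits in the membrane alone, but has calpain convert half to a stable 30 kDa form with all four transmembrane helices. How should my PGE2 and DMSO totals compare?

Your PGE2 total will probably read about half of the DMSO total, even though the number of subunits hasn't changed.

The question is whether the 30 kDa form still carries your epitope, and it almost certainly doesn't. Connexin-43 has a short N-terminus, and its four helices end at around residue 230 of 382. Removing roughly 13 kDa while keeping all four means losing most of the C-terminal tail, including the distal region that these antibodies usually recognise. You'd see the full-length bands fall by half with no 30 kDa band appearing.

Summing the whole lane can't recover an unlabelled protein. The freed tail could add some signal if it survived and stayed on the blot, but such a small fragment is easily degraded or lost, so it won't give a reliable count.

Use an antibody against the N-terminus or an extracellular loop, and sum the full-length and 30 kDa bands. Those totals should be about equal between treatments, with roughly half of the PGE2 signal at 30 kDa.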